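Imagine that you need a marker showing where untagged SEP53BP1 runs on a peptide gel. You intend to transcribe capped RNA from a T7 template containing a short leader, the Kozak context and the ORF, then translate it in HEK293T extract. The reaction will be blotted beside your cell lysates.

**1. When does such a minimal design fail?**

It fails as a plasmid in living HEK293T cells, giving RNA without detectable protein. There, the remedy is the full native leader with its upstream AUGs mutated.

**2. Which fact decides this case?**

Translation takes place in an extract. The bare ORF works there, and short leaders yield much more protein than the long native one.

**3. What should you do?**

Keep the planned template, translate the capped RNA, and load the product as your size marker.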